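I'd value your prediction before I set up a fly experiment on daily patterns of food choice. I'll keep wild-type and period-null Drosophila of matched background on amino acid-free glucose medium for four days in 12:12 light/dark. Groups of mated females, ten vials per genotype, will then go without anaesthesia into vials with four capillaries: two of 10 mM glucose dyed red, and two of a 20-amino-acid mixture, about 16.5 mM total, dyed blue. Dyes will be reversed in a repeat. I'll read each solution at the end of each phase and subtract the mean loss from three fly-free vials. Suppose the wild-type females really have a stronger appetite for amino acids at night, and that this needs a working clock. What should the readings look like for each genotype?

Let's write each reading as drinking plus evaporation, and ask whether our blanks match. Flies may raise vial humidity, so empty vials could slightly overcorrect, and lighting may change evaporation between phases. We therefore subtract blanks from the same phase. Both solutions are so dilute that their vapour pressures are practically identical, so any remaining error should affect them almost equally. It could distort small volumes or ratios, but should not create a rise confined to amino acids. Reversing the dyes handles colour or dye taste preference.

Next, night differs from day in light as well as clock time, and period-null flies still respond to light. Their total drinking therefore need not be flat. Both genotypes share that lighting, though, and if the extra appetite needs a clock, darkness alone should not reproduce it.

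So we expect wild-type females to take more amino acid solution at night than by day, without a matching rise in glucose, under either dye assignment. Period-null females may still favour amino acids after deprivation, but should show little or no selective night-time increase. Our key comparison is the night-minus-day change in amino acid intake, relative to glucose, between genotypes.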